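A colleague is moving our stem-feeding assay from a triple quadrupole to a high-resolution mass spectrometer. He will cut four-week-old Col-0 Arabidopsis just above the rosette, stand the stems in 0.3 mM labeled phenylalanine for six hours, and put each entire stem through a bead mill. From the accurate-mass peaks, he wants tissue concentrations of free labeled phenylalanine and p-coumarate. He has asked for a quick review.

The harvest needs changing, whichever spectrometer reads the extracts. After this feed, both labeled compounds are about twenty to thirty times more concentrated in the bottom 2 cm than farther up. Milling the entire stem dilutes that signal and blends very differently labeled tissues, which better mass resolution cannot undo. Whether the base captures label from the xylem or loads straight from the medium is unsettled, but the remedy is the same. Cut off the bottom 2 cm, rinse three times, pool ten pieces per sample, and report concentrations for the fed cut end.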